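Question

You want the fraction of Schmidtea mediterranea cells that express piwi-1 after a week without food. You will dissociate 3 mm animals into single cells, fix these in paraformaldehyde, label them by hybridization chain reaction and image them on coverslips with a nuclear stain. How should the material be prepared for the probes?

Model answer

Probes must enter fixed material, and targets shut away from a reagent get undercounted. Protein aggregated on beads, for example, yields fewer identifications after cool digestion, possibly because trypsin can't get inside.

In whole planarians the likely obstacle is overlying tissue. They need DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, which improves both depth and brightness, while proteinase K mainly improves depth.

Here dissociation removes that tissue, and separated planarian cells label well without S1. Use the ordinary permeabilization for fixed cells, then hybridize, wash, amplify and mount as usual. Set the threshold with a negative control and divide the number of positive cells by the number of nuclei.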